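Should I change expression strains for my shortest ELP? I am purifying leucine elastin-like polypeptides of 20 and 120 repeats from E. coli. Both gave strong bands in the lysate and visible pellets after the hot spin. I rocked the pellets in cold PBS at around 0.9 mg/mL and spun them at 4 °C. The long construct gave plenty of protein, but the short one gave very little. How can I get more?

Blaming expression would overlook protein that is probably in your cold pellet. Short leucine ELPs can stay aggregated far below the temperature where they formed, particularly above roughly 0.4 mg/mL, while long ones dissolve easily.

Next time, heat only long enough to aggregate it, spin at once, and ice the pellet. Resuspend below 0.4 mg/mL and, crucially, bath sonicate on ice before the cold spin. Try half an hour, extending if needed. Not every lab sees this behavior, so run your cold pellet beside its supernatant on a gel to check.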